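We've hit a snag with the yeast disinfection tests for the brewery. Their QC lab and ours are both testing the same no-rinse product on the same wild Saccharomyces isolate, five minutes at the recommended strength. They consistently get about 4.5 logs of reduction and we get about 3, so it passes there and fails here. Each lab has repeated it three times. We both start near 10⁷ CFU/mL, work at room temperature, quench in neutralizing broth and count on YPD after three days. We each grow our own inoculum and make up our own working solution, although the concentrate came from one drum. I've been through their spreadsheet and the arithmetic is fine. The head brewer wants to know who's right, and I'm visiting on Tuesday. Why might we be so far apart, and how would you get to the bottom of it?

My best bet is the inoculum, with the dilution water a close second. Both labs are repeatable, so both may be right for the conditions they're using.

Stationary-phase yeast is generally tougher than actively growing yeast, so differences in culture age, medium or aeration could explain 1.5 logs. Wild isolates can also flocculate or sporulate, and broth carried over with the cells consumes many sanitizers. Check both suspensions under a microscope, and agree on one growth and washing procedure.

Hard or alkaline water weakens many products, especially acid sanitizers, so ask whether one lab uses tap and the other deionized. Compare how the dose is measured, how old the solution is and how each portion of concentrate has been stored. Make it fresh in the same water, and measure pH and active concentration.

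The third candidate is neutralization. If their broth or quench ratio doesn't stop the product, killing continues and inflates their result. In each lab, add about 100 CFU per plated volume to already quenched product, hold for the usual time and compare with buffer and neutralizer-only controls. Recovery should be similar, roughly 70% or better. If it isn't, increase the quench dilution or change the neutralizer.

Swap written protocols now and ask them to have a culture ready for Tuesday. Bring your inoculum, water, concentrate and neutralizer, and test both inocula against both freshly made working solutions in duplicate, with untreated controls for each inoculum. Use one operator, one neutralizer and one batch of plates. By Friday you'll see whether the gap follows the cells or the solution. If all four combinations agree, look at the neutralizer results and at technique, particularly timing, mixing, actual temperature and droplets on the tube wall that escape treatment.

I'd tell the head brewer that the pass is unconfirmed for now. The deciding test should use stationary-phase cells, a validated quench and the water the brewery really dilutes with.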